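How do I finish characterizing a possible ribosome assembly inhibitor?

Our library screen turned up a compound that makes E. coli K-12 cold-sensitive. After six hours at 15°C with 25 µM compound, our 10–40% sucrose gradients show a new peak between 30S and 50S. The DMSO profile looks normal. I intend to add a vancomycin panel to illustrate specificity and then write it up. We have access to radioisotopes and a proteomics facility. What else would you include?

Best answer: Be prepared for the vancomycin panel to show a similar peak. About one doubling in that drug at 15°C can produce a particle near 40S, where genuine 50S precursors also sediment. The evidence is slim and the suggested cause, lysis, is unconfirmed, but position alone cannot identify your particle. Timing, composition and maturation matter most.

1. Determine the doubling time and each drug's MIC at 15°C, so that exposures are comparable. At every time point, run DMSO, vancomycin and a translation inhibitor such as chloramphenicol beside your compound.

2. Supply [14C]-uridine when you dose. Harvest at about 1%, 15% and 100% of a doubling, and measure both counts and A260. An assembly block can show within minutes. Regard a peak found only at the end as possible damage.

3. Monitor turbidity and RNA release as a precaution. If cells lyse or vancomycin gives a peak, draw your conclusions from earlier samples.

4. Use primer extension on the 5′ ends of 16S and 23S rRNA, calculating immature/(immature + mature) for each. Compare equivalent DMSO fractions, because a healthy 30S peak can hold over a third unprocessed 16S, while 70S holds very little. Assign your peak to a subunit from the absolute amounts of the two rRNAs.

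5. Quantify its proteins by mass spectrometry against 15N-labeled ribosomes. Late-binding proteins can be absent through either degradation or incomplete assembly, so also search for factors that mature ribosomes lack, such as RbfA and DeaD.

6. Wash away the compound and chase with a 1000-fold excess of unlabeled uridine. Allow up to three hours for label to move into mature particles. Chase the DMSO culture too, since leftover label can keep entering ribosomes for around half an hour.

7. Verify that bulk translation, cell-free translation and ribosomal protein synthesis continue above the MIC. Translation inhibitors can create abnormal particles within an hour, probably by restricting ribosomal protein supply, so you need this before calling the effect direct.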